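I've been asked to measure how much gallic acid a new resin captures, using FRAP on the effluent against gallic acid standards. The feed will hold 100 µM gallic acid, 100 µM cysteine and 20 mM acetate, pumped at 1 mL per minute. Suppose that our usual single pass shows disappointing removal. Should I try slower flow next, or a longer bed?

Either change would trust a calibration made with one compound to describe a mixture. Where a second reactive solute shares the tube, signal per molecule can shift, because the two need not react independently.

My second solute is a thiol. Though faint in FRAP by itself, it inflates gallic acid's reading, perhaps by regenerating oxidised phenol. If the resin takes half the gallic acid and passes the cysteine, the effluent ratio becomes 2:1, where the signal roughly doubles. A working resin would look almost useless. I can't safely correct by counting recycled electrons, which tends to undershoot.

So I'll change the measurement first. Feed and effluent aliquots get mercury(II) acetate ahead of the reagent, with everything collected as highly toxic waste. Effluent thiol being unknown, I'll vary the dose and take the clear plateau, expected near 2.5 equivalents. Once the blank proves unaffected and a masked standard mixture comes within about 10% of plain gallic acid, I'll recalculate removal.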